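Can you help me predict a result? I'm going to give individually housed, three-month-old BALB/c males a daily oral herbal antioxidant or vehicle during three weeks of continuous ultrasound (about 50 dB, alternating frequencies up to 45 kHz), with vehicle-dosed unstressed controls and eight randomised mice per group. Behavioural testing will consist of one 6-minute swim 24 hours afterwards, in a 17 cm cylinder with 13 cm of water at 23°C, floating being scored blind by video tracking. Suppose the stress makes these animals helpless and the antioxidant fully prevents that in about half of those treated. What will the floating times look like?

Let's draw three columns of eight dots. We expect helplessness to increase floating, so we first ask whether there is room for it to rise. BALB/c mice tend to float readily, and controls near 300 of the 360 seconds would compress any effect. Scoring the whole swim includes the active opening minutes, however, so we should have enough room.

Could ultrasound simply change how much the mice move? To erase or mimic the effect, it would have to shift swimming by a minute or so, a day after exposure ends. Modest changes in general activity needn't translate into floating, and this mild sound gives us little reason to expect motor impairment. With helplessness already assumed, that is unlikely to change our prediction.

Now we can put in rough, illustrative numbers. We place controls at 150 seconds and stressed vehicle mice at 230, each with a standard deviation of 35. About four treated mice then come from the lower distribution and four from the upper, assuming the nonresponders gain nothing. Their mean is about 190, and their standard deviation grows to a little over 50.

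So we should see the least floating in unstressed controls, the most in stressed vehicle mice, and an intermediate, more scattered treated group spanning both ranges. With eight animals, that will probably look like a broad smear rather than two clean clusters, and the treatment difference may miss significance. Plot every mouse, bearing in mind that one swim won't reliably identify individual responders or distinguish full protection in half from partial protection in all.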